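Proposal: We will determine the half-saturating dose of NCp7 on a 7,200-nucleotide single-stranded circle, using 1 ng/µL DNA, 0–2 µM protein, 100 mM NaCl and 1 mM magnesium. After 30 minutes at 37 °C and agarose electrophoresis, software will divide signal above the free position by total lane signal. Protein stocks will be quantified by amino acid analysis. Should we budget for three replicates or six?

Review: Uncertain stock concentration often limits such estimates, but amino acid analysis deals with that. My concern is that one direction of movement stands for occupancy, in a polymer that can both fold and clump. Bridges within a molecule make it smaller and can hasten it, whereas bridges between molecules build masses that lag. Counting only the laggards measures the second process.

Your DNA contains about 3 µM nucleotides, so NCp7 will compact it maximally at around 0.3–0.375 µM. The software will call those lanes largely unbound, and respond only when excess protein produces smears. The midpoint will come out too high, and six replicates would just give that wrong value a narrower error bar.

The analysis must recognise that near-saturating NCp7 makes dilute circles in magnesium migrate faster than free DNA. Upper-lane material reflects a separate aggregation step, also promoted by concentrated samples, low salt, omitted magnesium and linear templates.

Budget first for one pilot, with closely spaced doses below 0.4 µM and a few above. Use a 25 cm, 1% gel in 0.5× TBE, allowing 17–18 hours at 3 V/cm. Record forward displacement and aggregated fraction separately, and check that diluting both partners favours the fast band. Describe the displacement midpoint as a half-maximal mobility change, since it need not equal half occupancy. Then run three independent titrations, and let their scatter decide whether you need more.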